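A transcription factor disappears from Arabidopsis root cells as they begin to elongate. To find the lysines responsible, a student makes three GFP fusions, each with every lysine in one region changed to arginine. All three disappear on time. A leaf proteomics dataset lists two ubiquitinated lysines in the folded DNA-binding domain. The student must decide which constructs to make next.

Mutate those two lysines singly and as a pair, leaving the rest of the protein unchanged. A block mutant can disappear on time even when one of its substitutions would stabilize the protein alone, so the DNA-binding domain remains a candidate. The extra substitutions may weaken the fold and open another route of removal, although the cause and frequency of this masking are uncertain. Compare each mutant's brightness with wild type in cells that have yet to elongate. If a mutant starts dim, its disappearance says little, and even normal brightness cannot clear the domain.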